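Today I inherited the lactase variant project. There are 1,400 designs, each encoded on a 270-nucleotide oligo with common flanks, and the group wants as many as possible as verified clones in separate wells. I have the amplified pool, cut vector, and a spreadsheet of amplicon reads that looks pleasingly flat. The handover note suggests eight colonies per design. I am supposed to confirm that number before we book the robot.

These reads come from molecules sampled after synthesis and PCR. A colony appears only after one of those molecules also enters a vector, gets into a cell and grows. Those later stages can change abundances more than PCR does, common flanks notwithstanding. My spreadsheet therefore supports only a best case, possibly tens of percentage points too high. Doubling the picks would hardly help with designs that cloning has nearly removed.

For now, I will warn the group that we might get only half. That is a loose allowance from limited evidence. The cause of such skew is unsettled, and our pool could clone evenly.

What I need most is a count from the plates. I will estimate independent transformants, aiming far above the proposed 11,200 picks, and keep outgrowth brief so that siblings do not pad the colony count. Then I will set aside picking plates, scrape representative others holding many times that number of colonies, and sequence the plasmids with as little amplification as possible.

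After downsampling both datasets to the same depth, I can look for skew as poor correlation, vanished designs or a rise in the Gini coefficient.

I also need a few dozen individually sequenced clones. They cannot tell me coverage, but they give me u, the share of picks that are pure and readable, and q, the share of those without errors. With p as each design's frequency on the plates, expected recovery after N picks is the mean of 1 − (1 − u·p·q)^N across all 1,400. Unseen designs stay in as zeros.

I will book the robot from that curve. If it levels off too low, I will reclone independently or reorder the absentees as a small pool. We will pick in rounds, plot distinct perfect designs against picks, update the forecast if we fall behind, and quit once remaking a design is cheaper than finding it.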